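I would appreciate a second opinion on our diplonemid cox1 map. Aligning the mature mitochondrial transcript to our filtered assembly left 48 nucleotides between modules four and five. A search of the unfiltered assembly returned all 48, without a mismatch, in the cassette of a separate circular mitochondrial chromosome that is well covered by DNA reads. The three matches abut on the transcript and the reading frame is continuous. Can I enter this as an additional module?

Hastily folding this stretch into a neighbour would leave your gene one module short. That correction applies when clustered A-to-I or C-to-U editing disguises a module end, leaving part of the transcript without a genomic match. Your 48 nucleotides have an exact, well-supported source on their own chromosome, so there is nothing for editing to explain. Assembly filtering caused the gap.

Go ahead and annotate the new module. Restore its chromosome to the assembly, record the coordinates and strand, renumber the downstream modules, and check as usual that RNA reads span both junctions.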